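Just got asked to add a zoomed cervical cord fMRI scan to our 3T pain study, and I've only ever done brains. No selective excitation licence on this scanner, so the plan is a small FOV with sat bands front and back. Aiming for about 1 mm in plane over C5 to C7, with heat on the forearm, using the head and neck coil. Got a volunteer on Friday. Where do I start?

Start with a phantom before Friday, to check that your sat bands prevent wraparound. The plan is workable, and I'd use the volunteer mainly to establish image quality.

Try axial gradient-echo EPI at 1 by 1 by 4 mm, with about 16 slices perpendicular to the cord, a 128 mm FOV, GRAPPA 2, TE near 30 ms, TR around 2.5 s and an 80 degree flip. Use fat saturation, and 7/8 partial Fourier if needed. Phase encode anterior to posterior, with the bands covering all tissue outside the FOV in that direction, and the front one over the throat too. Enable the neck and upper spine elements.

Check whether C5 to C7 means vertebrae or cord segments, because segments sit roughly one vertebra higher. Heat on the thumb side of the forearm targets C6, so centre near the C5 vertebra. Pad the neck fairly straight, put it at isocentre and shim a tight box around the cord. Record pulse and breathing with scanner triggers, since physiological noise is your main obstacle.

On Friday, get a T2 anatomical, reversed phase-encode volumes and two minutes of resting EPI. A cord temporal SNR around 10 to 15 is a reasonable start. If tissue wraps in, adjust the bands or add phase oversampling. For dropout at the discs, reshim, then try 3 mm slices or z-shimming if available. If it's still poor, a full neck FOV at 1.5 mm is a sound fallback.

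Then try two runs of ten 15 second heat blocks with 30 second rests, individually calibrated to moderate pain within your approved limits. Ask the volunteer to avoid swallowing at heat onset or tensing their shoulders. Use Spinal Cord Toolbox for motion correction and segmentation, and FSL's PNM for physiological regressors. Look for ipsilateral dorsal horn activity, but don't be discouraged by a blank map in one person. Adding a short fist-clenching run gives you an easier positive control.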